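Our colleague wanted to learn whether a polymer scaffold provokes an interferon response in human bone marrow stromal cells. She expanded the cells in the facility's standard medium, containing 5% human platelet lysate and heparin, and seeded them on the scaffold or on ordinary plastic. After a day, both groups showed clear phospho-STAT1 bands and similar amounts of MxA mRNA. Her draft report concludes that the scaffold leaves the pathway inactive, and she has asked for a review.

Bands and transcripts like these reflect everything the cells encounter, including their growth supplement. Two groups can match because both are resting or because both are stimulated. Platelet lysate can activate type I interferon signalling in glioblastoma cells. Whether it does so in her stromal cells is uncertain, but a control grown in lysate cannot settle that, and a high background could conceal a scaffold effect.

She should split an early passage between lysate and 10% fetal bovine serum (FBS) without heparin, allowing two or three passages as a first guess. Halving the lysate is no dependable substitute. Using three independent cultures at equal density on plastic, she should compare phospho-STAT1, total STAT1, IFN-β and MxA in lysate, FBS and FBS plus heparin. All 2^(−ΔΔCt) values should use plain FBS as their reference, because separate references would erase the difference.

Once the FBS baseline is low and steady, and interferon and transfected poly(I:C) give clear responses, she can repeat the scaffold test there. If both media are equally quiet and responsive, her original comparison stands.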